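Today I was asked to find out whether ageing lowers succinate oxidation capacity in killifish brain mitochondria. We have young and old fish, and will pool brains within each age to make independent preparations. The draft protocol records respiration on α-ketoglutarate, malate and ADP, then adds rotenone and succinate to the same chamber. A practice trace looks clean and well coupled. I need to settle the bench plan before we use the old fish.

The essential change is to start with glutamate in place of α-ketoglutarate. Rotenone limits oxaloacetate production from malate, but leaves this aminotransferase reaction running:

glutamate + oxaloacetate ⇌ α-ketoglutarate + aspartate

Oxaloacetate strongly inhibits complex II, and the draft would push the balance towards it. In mouse brain, that starting mixture can take away around 40% or more of the succinate rate and flatten a real difference. A clean trace would give me no warning. The mechanism is inferred and may not carry over to fish, so I need my own check.

1. I will load 10 mM glutamate and 2 mM malate, add 2 mM ADP and 10 mM pyruvate, and read complex I-linked respiration.
2. I will add about 1.5 µM rotenone followed by 10 mM succinate and read the plateau, having titrated the doses on spare material.
3. I will finish with atractyloside for the non-phosphorylating rate.
4. I will run a separate aliquot of every pool on α-ketoglutarate and calculate suppression as 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate). Then I will see whether the age effect depends on the background. Suppression could vary with age, so a fixed correction will not do.
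5. I will verify the outcome in another glutamate run, with succinate going in ahead of rotenone.

A selective loss should spare complex I-linked and complex IV rates and raise the ratio of complex I-linked to complex II-linked respiration, so I need a complex IV reading too. I will compare absolute rates, because respiratory control ratios can hold steady while both component rates fall. Blaming succinate dehydrogenase itself would take a direct assay.

Any pool measured only with the draft gets reported as succinate-supported respiration with α-ketoglutarate, malate and rotenone, noting that inhibition could mask a difference. Young and old may prove alike, but the glutamate runs must decide that.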